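**Retaining ARP2/3 during immunostaining of leaf cells**

When immunostaining tagged ARP2/3 in freeze-shattered Arabidopsis pavement cells, expect to lose it in detergent-containing solutions unless you pre-fix with the crosslinker MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester). This rests on bench experience with HA-tagged ARPC4, and neither the size of the loss nor how MBS prevents it is established. The complex resists 1% Triton X-100 in crude microsomes, but do not take that as assurance that it will survive staining.

The following procedure gives clear signal with very low background. Prepare PEM buffer (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9). Dissolve MBS in dry DMSO, dilute it just before use, and keep Tris, glycine and thiols out of the fixatives. Fix at room temperature.

1. Pre-fix 12-day-old shoots for 20 minutes in PEM with 400 µM MBS and 0.05% Triton.
2. Fix for one hour in PEM with 200 µM MBS, 0.05% Triton, 2% fresh formaldehyde and 0.5% glutaraldehyde.
3. Wash twice for 10 minutes in PEM with 0.05% Triton.
4. Blot, freeze between slides in liquid nitrogen, and shatter between cold blocks.
5. Permeabilize for one hour in PBS (pH 7.4) with 0.1% Triton, shaking gently.
6. Wash twice for five minutes in PBS with 0.05% Triton and 50 mM glycine. Use this buffer for antibodies and later washes.
7. Incubate overnight at 4°C with rat anti-HA (3F10, 1:200) and mouse IgM anti-actin (JLA20, 1:400). Actin staining identifies cells that antibodies entered, since uncracked cells stay blank.
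8. Wash three times for 10 minutes, then incubate overnight at 4°C with Alexa 488 anti-rat (1:200) and rhodamine anti-mouse IgM (1:400).
9. Wash twice in buffer and once in PBS, for 10 minutes each. Image within two days.

Expect patchy, granular signal in most labeled cells, often with bright puncta and nuclear labeling. Whether fixation alters the labeled organelles' shapes is unknown. The method works in vacuolated pavement cells but is unreliable in cells with dense cytoplasm, such as young trichomes. Actin tends to be poorly preserved in sra1 mutants, so compare them with wild type only qualitatively. Whether other complexes or species need MBS is not established, nor is whether switching to saponin removes the need.

To check, process tagged and untagged leaves with and without MBS, and compare cracked cells at identical settings. If MBS raises specific signal, keep it. If both treatments label equally well, aldehydes alone suffice. If only actin labels in both, check tag expression and the antibody, then reduce detergent. If nothing labels, improve shattering. If you cannot check, include MBS.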